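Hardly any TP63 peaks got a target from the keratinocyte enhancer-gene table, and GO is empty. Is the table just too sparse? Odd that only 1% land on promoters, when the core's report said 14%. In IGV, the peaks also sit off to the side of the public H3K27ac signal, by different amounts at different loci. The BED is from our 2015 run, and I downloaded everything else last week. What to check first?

Check the genome build first. Your 2015 BED is probably hg19, while last week's downloads are probably hg38. Offsets that vary by locus are typical of that mismatch, and a sparse table wouldn't explain promoter overlap falling from 14% to 1%.

Look for the assembly in the core's report or the original BAM header (samtools view -H). Chromosome 1 is 249,250,621 bp in hg19 and 248,956,422 bp in hg38. If you only have the BED, extract about 100 bp around the top 500 peak summits or centres from each assembly. The p63 motif should be strongly and centrally enriched only in the right one. Check each download too, since many enhancer tables are still distributed in hg19.

Then convert the peaks with UCSC liftOver and the hg19ToHg38 chain, which should retain nearly all of them. If you have the FASTQs, realigning and calling peaks again is better for publication. Remove hg38 blacklist regions either way.

Afterwards, promoter overlap should return to roughly 14% using the core's promoter definition, and many peaks should sit within H3K27ac regions, often in the dip between two humps. KRT5 and KRT14 are good places to look. Only then judge the table's coverage. Even a good table misses real links, so for GO, assign all leftover peaks to the nearest gene and use a test that corrects for locus length, such as Poly-Enrich.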